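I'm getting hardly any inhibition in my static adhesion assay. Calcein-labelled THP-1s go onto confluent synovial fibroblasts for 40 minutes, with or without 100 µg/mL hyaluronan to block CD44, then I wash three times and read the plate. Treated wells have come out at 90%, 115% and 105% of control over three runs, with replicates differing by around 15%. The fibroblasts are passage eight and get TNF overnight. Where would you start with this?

I'd start by blocking integrins, because your numbers show no inhibition and the adhesion may not need CD44. Overnight TNF raises VCAM-1 and ICAM-1, and THP-1s bind well through VLA-4 in particular.

On one plate, compare untreated and TNF-treated fibroblasts with isotype, blocking anti-CD49d, a hyaluronan-blocking anti-CD44, and both antibodies. Use about 10 µg/mL for 30 minutes on Fc-blocked THP-1s. Also include fibroblasts pretreated with Streptomyces hyaluronidase, about 10 U/mL for an hour at 37°C, then washed.

If only anti-CD49d works, adhesion is mainly integrin-driven, and extra inhibition with both antibodies suggests a masked CD44 contribution. If anti-CD44 or hyaluronidase works alone, your competitor is the likely problem, so preincubate the THP-1s with high molecular weight hyaluronan at about 500 µg/mL. Long chains might also bridge CD44 on the two cell types, so if adhesion holds or rises, try hyaluronan oligosaccharides, which are too short to bridge. If nothing works, try anti-CD18 and check whether your THP-1s bind fluorescent hyaluronan, since their CD44 can be present but inactive.

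With 15% scatter you could miss a modest effect, so use six wells per condition, read each before and after washing, and check that the monolayer survives. Passage eight is lateish, but I'd change that last.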